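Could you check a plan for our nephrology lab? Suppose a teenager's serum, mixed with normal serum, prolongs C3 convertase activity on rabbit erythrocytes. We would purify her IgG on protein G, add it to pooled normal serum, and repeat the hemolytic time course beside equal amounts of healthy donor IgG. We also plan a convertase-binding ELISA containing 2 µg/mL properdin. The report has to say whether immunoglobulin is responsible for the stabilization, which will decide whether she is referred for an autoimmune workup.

Your plan answers that question. Properdin would complicate matters if you meant to name a subtype. Most sera that stabilize convertase only when properdin is blocked still bind in an ELISA like yours, and their purified immunoglobulin is often weakly active in normal serum. Neither result establishes properdin independence, which takes hemolytic testing of serum with and without blockade. Your report, however, concerns whether an antibody causes the effect, and that conclusion holds whatever the subtype.

Purify patient and control IgG side by side, neutralize the eluates promptly, and exchange both into the same assay buffer. Add matched concentrations to aliquots of one normal serum pool, and include a buffer-only tube. Follow convertase activity over the same time course used for her serum, with that serum as the positive control. The ELISA can provide additional evidence of binding.

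If her IgG reproduces the prolonged activity and control IgG does not, report immunoglobulin-mediated convertase stabilization and make the referral. Go ahead with the experiment as designed.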